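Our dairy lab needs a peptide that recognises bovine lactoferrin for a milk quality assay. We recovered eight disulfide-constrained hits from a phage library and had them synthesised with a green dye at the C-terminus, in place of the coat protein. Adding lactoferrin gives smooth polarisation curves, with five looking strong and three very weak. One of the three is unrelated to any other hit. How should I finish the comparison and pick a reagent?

Picking from these curves could throw away your tightest binder. A dye can weaken binding a hundredfold or more even at the former phage junction, perhaps by clashing with the target or changing the peptide's conformation. The evidence is narrow and does not show how common this is or which end is usually better, so test your own hits.

1. Order every hit unlabelled and N-terminally labelled, keeping spacers short and everything else identical. If you can afford only one addition, buy the unlabelled set.

2. Titrate lactoferrin into about 1 nM of each labelled form. Fit anisotropy as A = Afree + (Abound − Afree)f, with f = [S − √(S² − 4RL)]/(2L). Here R is total lactoferrin, L is total labelled peptide and S = R + L + Kd. Suspect the dye when the two positions disagree well beyond replicate scatter.

3. Measure the unlabelled peptides, which is the step that decides the result. Use surface plasmon resonance (SPR), or add each to a tracer with enough lactoferrin to bind 50–80% of that tracer. A weakened tracer will do if you use its own Kd.

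4. Fit competition with the full equilibrium, since Ki = IC50/(1 + L/Kd) ignores depletion. For total competitor I, solve R = x + Lx/(Kd + x) + Ix/(Ki + x) for free lactoferrin x, then use f = x/(Kd + x).

5. Turn to SPR if competition values bunch near the lactoferrin concentration, because the assay cannot separate those binders. Do likewise if the unrelated hit displaces nothing, as it may bind elsewhere.

6. Rank by unlabelled affinity. You can now discard hits that remain weak, since avidity does carry poor binders through panning.

7. Choose a labelled reagent whose Kd lies within a few-fold of its unlabelled parent's, and measure again if you later attach biotin or another cargo.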